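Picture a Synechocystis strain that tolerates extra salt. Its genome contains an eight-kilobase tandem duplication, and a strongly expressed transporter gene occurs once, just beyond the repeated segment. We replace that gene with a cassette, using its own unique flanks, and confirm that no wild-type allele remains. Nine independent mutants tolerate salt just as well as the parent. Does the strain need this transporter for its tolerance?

Now, when would nine unchanged mutants fool us? They could if our cassette had two identical targets, because we might keep recovering insertions in one while the other drove the trait. We would then need to establish which copy each mutant had lost.

But look at where this gene sits. It lies outside the repeat and occurs once, and we have verified its removal. So we compare replicate growth curves with the parent's and accept the ordinary answer. The transporter is dispensable at these salt concentrations, as far as our assay can resolve.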